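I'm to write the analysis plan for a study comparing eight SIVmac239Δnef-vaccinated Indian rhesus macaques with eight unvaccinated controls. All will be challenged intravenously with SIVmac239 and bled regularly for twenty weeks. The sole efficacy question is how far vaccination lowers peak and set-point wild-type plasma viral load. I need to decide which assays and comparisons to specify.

I'll specify strain-specific plasma RNA PCR and compare log peak and set-point loads between groups, fixing the time windows and handling of undetectable values beforehand.

Would Nef testing in nodes and spleen add anything? It would if we were claiming sterilising immunity, since PCR-negative vaccinees can have Nef-specific CD8+ responses, probably from controlled or cleared infection. But our endpoint is the amount of circulating virus, which those traces wouldn't revise. I'll keep the standard assay and report the reductions with confidence intervals.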